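Can something pass every inspection and still fail at its job? Consider cullins, the scaffolds of complexes that label proteins for disposal. A variant can bind its partners and receive its activating modification, yet leave its target undegraded, probably partly because the target is held too weakly.

Or consider a mosquito with malaria cysts in its gut. The infection is real, but to be passed on it must reach the salivary glands, and at high temperatures it often never does. In each case the inspection stops upstream of the failure.

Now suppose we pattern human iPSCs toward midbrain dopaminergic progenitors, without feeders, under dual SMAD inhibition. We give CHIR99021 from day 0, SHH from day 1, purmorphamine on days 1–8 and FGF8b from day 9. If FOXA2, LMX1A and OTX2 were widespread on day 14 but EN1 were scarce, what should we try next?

We are tempted to acquit a pathway because its familiar markers look healthy. But meeting an easy requirement tells us little about a harder one. FOXA2 is our assembled complex, our gut cyst, while EN1 co-expression is the outcome still owed. If FOXA2 persuades us that Hedgehog has done enough, we may spend months adjusting only WNT and FGF8.

Neither analogy tells us the remedy. That is a particular, unexplained fact about these cultures: keeping purmorphamine through patterning can markedly lift the EN1-positive fraction, while the other three percentages stay where they were.

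So put early withdrawal on your list of suspects. Run the present schedule beside 2 µM purmorphamine from day 1 to harvest, in at least three differentiations, changing nothing else. Count EN1/LMX1A double-positive cells among all nuclei, since more transcript need not mean more cells. Because anterior hindbrain also expresses EN1, confirm OTX2 and low GBX2. Adopt the duration that consistently gives the most double-positive cells with FOXA2 intact.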